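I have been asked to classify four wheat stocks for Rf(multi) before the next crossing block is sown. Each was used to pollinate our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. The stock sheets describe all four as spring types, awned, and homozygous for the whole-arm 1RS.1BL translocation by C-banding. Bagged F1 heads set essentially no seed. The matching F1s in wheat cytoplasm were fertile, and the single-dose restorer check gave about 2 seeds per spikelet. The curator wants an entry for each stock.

My first question is whether these empty heads could be hiding a working restorer. That can happen when the pollen parent contributes an intact 1BS. Such a wheat may give a nearly sterile F1 in kotschyi cytoplasm and then restore normally after one backcross, at the same single dose. Fertile controls in wheat cytoplasm would not exclude it. For that kind of parent, I would cross the F1 to the maintainer and score the progeny carrying 1B before judging the allele.

These stocks, however, are homozygous for 1RS.1BL. Rye 1RS has replaced the whole arm on which Rf(multi) lies, and banding has confirmed it. The tester lacks that arm too, so the F1s contain no 1BS at all. A backcross would give me no intact 1B to select and no allele whose activity could reappear.

Sterility is exactly what these chromosomes predict, and the restorer check shows that conditions allowed seed set. I will accept the F1 scores and enter all four as nonrestoring, with Rf(multi) absent through loss of 1BS.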